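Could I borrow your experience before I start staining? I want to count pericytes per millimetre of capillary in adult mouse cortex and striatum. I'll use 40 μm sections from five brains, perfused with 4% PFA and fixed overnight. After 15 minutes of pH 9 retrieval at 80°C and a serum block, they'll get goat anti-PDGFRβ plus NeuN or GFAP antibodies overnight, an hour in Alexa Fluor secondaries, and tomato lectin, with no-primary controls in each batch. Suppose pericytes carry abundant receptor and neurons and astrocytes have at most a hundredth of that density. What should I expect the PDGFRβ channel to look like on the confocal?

Let me start with where the receptor is. Pericytes have plenty, on small cell bodies and thin processes pressed against capillaries. Your pH 9 retrieval should help recover epitopes after overnight fixation, so those cells should stain strongly, and you'll set the laser and gain to keep them just below saturation.

Would ordinary immunofluorescence miss a little receptor on neurons or astrocytes? It probably would. If a pericyte reads roughly 200 above background on an 8-bit scale, a cell with a hundredth of the density adds about 2 at most, which is lost in the autofluorescence and noise of fixed adult brain. That would matter if you wanted to prove those cells have no receptor. But you're counting pericytes, and signal that faint can neither hide one nor pass for one. The contrast works in your favour, and I see no reason to amplify.

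For the count, I'd take z-stacks and score cell bodies, since one pericyte's processes run a long way along a vessel. DAPI makes it easy to assign one nucleus to each. Then divide by the lectin-positive capillary length traced through the same volume, giving one value per region per mouse. Smooth muscle cells and perivascular fibroblasts on larger vessels can stain too, but they fall outside your capillary count.

So in both cortex and striatum, expect bright, bump-shaped cell bodies on capillary walls and at branch points, with slender processes following the lectin-labelled network. The tissue between vessels should be dark, close to your no-primary control, and NeuN-positive neurons and GFAP-positive astrocytes should show no discernible PDGFRβ staining of their own.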